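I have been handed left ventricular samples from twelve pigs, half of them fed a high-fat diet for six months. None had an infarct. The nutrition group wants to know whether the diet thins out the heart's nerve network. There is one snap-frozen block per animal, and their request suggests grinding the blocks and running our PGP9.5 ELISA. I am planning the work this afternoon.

Before grinding anything, I need to ask which cells would supply the signal. PGP9.5 is UCHL1, which heart muscle also expresses. In mice, myocytes account for around three quarters of the healthy baseline and for the increase after infarction. That evidence is narrow, and I cannot assume the fraction holds in pigs. I would need denervated pig myocardium to check. Meanwhile, an ELISA pools cell types just as a blot does, so I cannot call its result innervation, even without injury.

I will keep the blocks intact and test fiber preservation on a post-fixed cryosection. Then I will label PGP9.5, troponin T and tyrosine hydroxylase at matching sites, depths and orientations. Above all, my masks must capture only fibers lying outside myocytes, using each group's muscle staining to set thresholds.

Each pig gets one value: its mean ratio of fiber area to myocardial area, divided by the control average. I will look for agreement from tyrosine hydroxylase and measure myocyte size, since diet-related hypertrophy could mimic nerve loss.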